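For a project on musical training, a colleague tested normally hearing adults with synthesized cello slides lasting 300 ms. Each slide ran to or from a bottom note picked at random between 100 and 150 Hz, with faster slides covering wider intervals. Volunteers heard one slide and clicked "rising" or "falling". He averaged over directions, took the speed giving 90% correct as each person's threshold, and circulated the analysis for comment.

Replace the single slide with three that cover an identical pitch range. Draw one bottom note per trial and set the top to bottom × 2^(rate × duration), using octaves/s and seconds. Present a reference in either direction, follow it with a duplicate and a reversed glide in shuffled order, and ask which was different. Keep the loudness envelope the same, and vary levels by only ±3 dB, because a conspicuously loud or soft note attracts choices.

The reason is that adults judging a lone slide partly report how high it was. A random bottom note leaves that habit in place. His fastest descents begin highest and may be labeled "rising", flattening the averaged curve just where he reads off 90%. A constant bias parameter cannot repair something that changes with both note and speed.

The size of this effect with cello sounds is uncertain, so he should plot accuracy against bottom note and speed for each direction. Spotting the odd slide also does not prove that someone hears its direction. If naming direction matters, he can keep his task with those checks and a lower criterion, z(P_rising) + z(P_falling) = 0.77, where z converts fitted proportions correct to normal scores.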